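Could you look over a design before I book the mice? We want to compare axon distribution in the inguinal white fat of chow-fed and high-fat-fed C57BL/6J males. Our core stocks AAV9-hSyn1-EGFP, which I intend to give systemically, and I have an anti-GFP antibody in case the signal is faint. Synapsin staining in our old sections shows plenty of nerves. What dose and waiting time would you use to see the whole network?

Use 1e12 vector genomes per mouse retro-orbitally and wait four weeks, but ask the core for AAV9-EF1α-EGFP. With hSyn1, you risk comparing diets on a handful of unrepresentative fibres, because it can miss the depot's tyrosine hydroxylase (TH) and CGRP axons. Your synapsin staining reports the native protein and cannot predict the activity of the promoter fragment. Your anti-GFP antibody will not fill the gap either.

EF1α reaches both populations. You will see some fluorescent adipocytes, though fewer than with CAG, so measure stretches of axon that lie clear of them.

Begin with a few mice on each diet, plus saline controls for autofluorescence. Stain whole mounts for EGFP, TH and CGRP, then score how much of each class is green in bundles, along vessels and between adipocytes. Do not skip this, because the promoter advice rests on limited evidence and has not held uniformly across labs. If either class is missing, revisit the promoter or capsid before committing the cohort. Report TH fibres simply as TH-positive, since some are sensory.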